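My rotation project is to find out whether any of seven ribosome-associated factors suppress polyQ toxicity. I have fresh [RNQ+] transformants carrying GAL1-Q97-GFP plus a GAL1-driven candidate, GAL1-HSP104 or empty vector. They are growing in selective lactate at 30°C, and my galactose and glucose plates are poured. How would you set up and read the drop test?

Tonight, move part of every culture into selective 2% galactose. Tomorrow, spot density-matched tenfold dilutions of these and the lactate cultures on both media. Going straight from lactate gives a suppressor only hours before Q97 aggregates, so even Hsp104 may manage just stray colonies.

Judge candidates chiefly by uniform growth above vector after the galactose night. The timing is not widely tested, so adjust it until Hsp104 grows evenly with vector still inhibited. Count the stray colonies from the lactate set too, because those recurring with a candidate but not vector suggest suppression.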